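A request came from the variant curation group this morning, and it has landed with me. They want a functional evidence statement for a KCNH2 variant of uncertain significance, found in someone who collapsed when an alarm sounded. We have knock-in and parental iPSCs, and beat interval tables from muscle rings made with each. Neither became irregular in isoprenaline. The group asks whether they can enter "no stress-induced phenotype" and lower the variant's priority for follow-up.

I can't support that entry yet. KCNH2 variants can make sympathetic neurons hyperexcitable, and a bath agonist bypasses their firing, local release and co-transmitters. Tissue can become more regular in isoprenaline and still misfire when its nerves are activated. For now I'll report the agonist response and mark sympathetic triggering as untested. Testing it takes variant-carrying neurons and about twelve weeks.

1. I'll embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, using Neurobasal-A with B27, N2 and ascorbate. On days 0–5, I'll add 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT.
2. I'll supply 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on days 3–15, 10 ng/mL FGF2 on days 10–15, 5 ng/mL TGFβ1 on days 10–28 and 2.5 µM DAPT on days 15–28, then confirm PHOX2B, TH and DBH.
3. Each day-40 organoid goes between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. I need all-parental, all-variant and parental-muscle/variant-neuron tissues. Roughly a third may not respond, so I'll cast extras and report nonresponders.
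4. I'll titrate calcium to half-maximal contraction and record baseline. The decisive challenge is 100 nM atropine, to block cholinergic effects, followed by 30 µM nicotine. I'll analyze the first 30 seconds, since the effect can be brief.
5. I'll compare interbeat interval standard deviations with baseline and across genotypes, distinguishing extra beats from smooth acceleration. Coupled controls should speed up, and propranolol should reverse this.
6. Separately, I'll test 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Propranolol failure wouldn't clear the neurons. Mexiletine affects both cell types, and this dose exceeds clinical levels.
7. I'll check direct nicotine effects in neuron-free variant rings, desensitization by repeating nicotine without mexiletine, and afterdepolarizations by voltage recording.

The assay has been explored with very few variants in one genetic background, and my statement will say so.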